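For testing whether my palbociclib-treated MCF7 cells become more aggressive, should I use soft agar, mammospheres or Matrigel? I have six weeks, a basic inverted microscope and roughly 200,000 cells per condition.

I'd use soft agar. MCF7 grows well in it, it needs few cells and only a basic microscope, and six weeks allows staggered repeats. It measures anchorage-independent growth, though, so word your conclusion that way.

1. Wash out the palbociclib and allow both arms three to five days of recovery, since lingering arrest can hide any gain. Count viable single cells afterward.
2. Seed 5,000 cells per well in triplicate in six-well plates, using 1.5 mL of 0.35% low-melting agarose, cooled to 37°C, over a 0.6% base. Keep phenol red and 10% unstripped serum, because MCF7 needs estrogen.
3. Plate 500 cells per well on plastic alongside, to separate anchorage independence from general ability to regrow.
4. Feed twice weekly and score blind at three weeks, counting colonies over 50 µm. Photograph on day one to exclude clumps, and remember that enlarged, senescent cells can resemble small colonies.
5. Start three independently treated batches within the first two weeks. Each needs under 20,000 cells per condition.

Choose mammospheres if your hypothesis is stemness. Seed about 500 cells per cm² in ultra-low attachment plates with serum-free sphere medium, count at five to seven days, and passage once to test self-renewal.

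Matrigel-coated transwells are better if you mean invasion, but MCF7 barely invades, so include MDA-MB-231 as a positive control.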